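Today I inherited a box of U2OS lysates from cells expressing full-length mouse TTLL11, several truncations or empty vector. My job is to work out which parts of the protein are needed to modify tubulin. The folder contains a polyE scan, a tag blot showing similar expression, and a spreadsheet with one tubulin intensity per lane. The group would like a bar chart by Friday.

I first need to know whose glutamate chains those intensities represent. In HEK293T, TTLL11 also modifies an unknown protein between α- and β-tubulin, even with microtubule binding impaired. Something similar could make a defective truncation look functional, and vector subtraction would leave it in. That evidence is qualitative and from other cells, so I'll check ours.

I'll rerun on a tubulin-resolving gel and locate both subunits with their own antibodies, since position alone cannot identify β. I'll plot only matching polyE signal, normalised to total tubulin and corrected for vector, and record any middle band separately.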